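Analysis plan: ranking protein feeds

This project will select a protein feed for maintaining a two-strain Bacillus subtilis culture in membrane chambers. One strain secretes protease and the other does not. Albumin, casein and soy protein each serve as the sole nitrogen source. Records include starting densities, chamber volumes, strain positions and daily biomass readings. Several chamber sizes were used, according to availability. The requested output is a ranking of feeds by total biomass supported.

Feeds will be compared at matched starting composition. Averaging all runs for each feed could condemn a good protein merely because its chambers held more non-producers.

For every run, we will first calculate f = DnVn/(DnVn + DpVp), using the starting density D and volume V of non-producers (n) and producers (p). Non-producers consume digestion products even across a membrane. As rough guides for Bacillus on albumin, most yield may be lost near f = 0.5, and measurable growth may cease near 0.8.

Total yield will be the gain in density times volume, summed over both chambers at that run's own plateau. Curves still rising will be marked unfinished. Flat runs will be repeated alongside producers facing cell-free medium, to test for suppression, and on glutamate, to confirm that both strains can grow.

The guides rest on limited evidence, and results from other laboratories are mixed, with some mixtures matching or surpassing pure producers. We will therefore check each feed at several ratios and concentrations in a single chamber format. Rankings will be reported for each f and concentration, and withheld where feeds have no comparable runs.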